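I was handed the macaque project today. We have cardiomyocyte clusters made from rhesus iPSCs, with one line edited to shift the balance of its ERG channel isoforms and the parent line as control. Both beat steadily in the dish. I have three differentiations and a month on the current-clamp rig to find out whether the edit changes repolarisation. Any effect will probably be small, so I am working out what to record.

Most people would drive both lines briskly and compare APD90. That fixes rate, but I could erase the effect. If the edit changes ERG deactivation, the lines may drift to different voltages late in diastole, probably altering which channels are available. An early stimulus would cut that drift short.

So I will name two endpoints beforehand, spontaneous and paced APD90, and test each at 0.025. I need 1–2 minutes of free beating without holding current, then about a minute at 1 Hz, then slower rates if possible. Faster rates come last, with capture counted, since they shed the clusters that repolarise slowest.

From at least ten consecutive stable beats I will also average APD20, cycle length, upstroke velocity and take-off potential. The most negative voltage alone could miss the change.

What if only free beating separates the lines? If the longer-APD line is no slower, rate is an unlikely cause. Otherwise I will compare overlapping cycle lengths. The mechanism is inferred from limited human-cell evidence, so I should measure deactivation in our cells.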